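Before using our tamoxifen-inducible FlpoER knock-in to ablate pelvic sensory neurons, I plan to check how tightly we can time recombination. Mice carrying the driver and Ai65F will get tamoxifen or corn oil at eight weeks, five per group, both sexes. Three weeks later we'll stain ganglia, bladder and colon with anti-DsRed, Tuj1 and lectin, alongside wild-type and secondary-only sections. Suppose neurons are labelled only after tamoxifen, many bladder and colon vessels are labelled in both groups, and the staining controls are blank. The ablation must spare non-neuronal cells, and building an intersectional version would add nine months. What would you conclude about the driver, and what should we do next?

Neurons labelled only after tamoxifen would show that recombination in those cells is inducible. The vessels are harder to interpret. Blank wild-type and secondary-only sections argue against autofluorescence and nonspecific antibody binding, so the signal is very probably real tdTomato. Tamoxifen carried over between cages is an unlikely cause, since it should also have labelled some neurons in the oil group.

It is tempting to conclude that FlpoER is active in vessels without tamoxifen. That could be true, as even brief activity during development would leave a permanent mark. But every mouse with labelled vessels carries both the driver and Ai65F, while the wild types carry neither. A stop cassette can allow some expression without recombinase in particular tissues, and antibody amplification can make that conspicuous. Nothing in this design separates a leaky driver from a leaky reporter.

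The difference decides whether the nine months are needed. Vascular Flp activity could switch on the ablation allele and damage the very organs whose innervation you want to study. Expression arising from Ai65F alone would be irrelevant to ablation mice that lack it. Reporter background could, however, hide some real tamoxifen-induced recombination in vessels, so finding it would not quite clear the driver.

I would conclude for now that neuronal labelling depends on tamoxifen and that the source of the vascular signal is unresolved. Before building anything, stain bladder and colon from age-matched Ai65F mice without the driver, alongside your double carriers and with identical imaging settings. Take them from the reporter colony if possible, to exclude a parent's Flp as the cause. If their vessels are blank, the driver is implicated and the intersectional version is justified. If they show comparable labelling, the reporter explains the background, and you should cross the existing driver to the ablation line, confirming in the first induced animals that non-neuronal cells lack the effector or its recombined allele. Proceed if they do, and go intersectional if they do not.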